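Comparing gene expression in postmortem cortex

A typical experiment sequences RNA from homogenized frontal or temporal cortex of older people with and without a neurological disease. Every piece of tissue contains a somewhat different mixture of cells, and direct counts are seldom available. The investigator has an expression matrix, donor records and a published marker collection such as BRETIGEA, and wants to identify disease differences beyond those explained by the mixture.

Adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells, and ordinarily omit oligodendrocyte progenitors (OPCs). Software scores all six, but BRETIGEA's OPC markers scarcely covary and yield unstable estimates.

Two checks settle the choice. First, find the median pairwise Pearson correlation among each type's top 100 markers. Around 0.1 suggests exclusion, whereas 0.4 upward is generally usable, although neither is a validated cutoff. Second, estimate abundance 100 times from random subsets (50 of the top 500 markers, or 25 of 250 for OPCs) and correlate the runs. Discard types that are both incoherent and unstable.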